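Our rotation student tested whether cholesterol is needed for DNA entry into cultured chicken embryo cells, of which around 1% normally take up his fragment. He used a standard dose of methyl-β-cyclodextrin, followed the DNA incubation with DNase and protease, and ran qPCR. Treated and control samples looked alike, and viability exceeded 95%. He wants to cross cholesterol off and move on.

An unchanged signal is normally read as no inhibition, but here leakage into another 1% of cells could replace everything the drug blocked. Neither digestion nor 95% viability excludes that.

He should retitrate in these cells, adding nystatin for comparison and supplying impermeant dye with fluorescent DNA. A dose is interpretable only if newly leaky cells, weighted by relative DNA brightness, number far fewer than the original 1%. That check is unproven, so he should confirm by microscopy that positive cells look intact. Until then, cholesterol dependence remains untested.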